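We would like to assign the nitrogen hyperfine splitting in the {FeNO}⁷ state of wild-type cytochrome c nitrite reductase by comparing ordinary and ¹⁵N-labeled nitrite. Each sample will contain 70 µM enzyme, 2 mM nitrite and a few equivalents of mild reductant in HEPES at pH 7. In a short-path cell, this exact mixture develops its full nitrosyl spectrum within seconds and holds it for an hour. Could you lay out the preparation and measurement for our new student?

Most people would mix, wait briefly and freeze, and that is the right choice here. It fails with enzymes that leak NO until a small reductant supply is spent, as some active-site variants do. Those need excess NO donor and often more than an hour of incubation. Your wild-type enzyme forms its nitrosyl in seconds and keeps it under the very conditions you will use, so it needs neither.

1. Make the buffer, enzyme and both nitrite stocks anaerobic. Bring matched quartz tubes into the glovebox early enough for them to lose adsorbed oxygen.
2. Split one enzyme batch into two portions, so that the isotope is the only difference. Reserve a little untreated enzyme for a background spectrum.
3. Add ordinary nitrite to one portion and labeled nitrite to the other, each to a final 2 mM.
4. Add the same amount of reductant that you used in the optical cell, bringing the enzyme to 70 µM. Mix gently and allow about a minute.
5. Fill the tubes to equal heights, cap them, and freeze them anaerobically from the bottom up. Keep the interval from mixing to freezing the same for both.
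6. Record spectra near 100 K. Run a short power series to find a nonsaturating setting, and keep the modulation amplitude well below the narrowest linewidth.
7. Subtract the background and compare each double integral with Cu-EDTA recorded under matching conditions. The two samples should contain similar spin concentrations.
8. Simulate the pair with shared g values. The NO nitrogen splits a line into three with ¹⁴N and into two with ¹⁵N, whose coupling is about 1.4 times larger in magnitude. Any splitting from a protein nitrogen ligand will stay the same.

Assign the coupling that changes with the label to the nitrite-derived NO.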